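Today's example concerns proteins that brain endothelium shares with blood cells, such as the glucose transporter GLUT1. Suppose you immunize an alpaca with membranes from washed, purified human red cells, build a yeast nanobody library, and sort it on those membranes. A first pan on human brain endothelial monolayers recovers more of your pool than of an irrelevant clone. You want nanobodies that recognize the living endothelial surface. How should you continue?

Keep panning directly on the live cells, with the irrelevant clone alongside in every round. That ordinary comparison is the right one here.

You may have hesitated at the word "membranes." When membranes come from a solid tissue, such as isolated brain microvessels, extracellular matrix can come along. The animal responds to it, sorting retains those clones, and they attach to the matrix that a monolayer deposits. They outperform an irrelevant clone just as surface binders do. In that setting you would subtract on the target cells' decellularized matrix from the first round onward.

But look at where our membranes came from. Red cells circulate freely and have no basement membrane. Neither the immunization nor the sorting offered a matrix to enrich against, so we have no reason to spend a week making subtraction plates.

Here is what you do. Grow the endothelial cells to confluence, chill them to 4°C, and block for half an hour in PBS containing 1% BSA. Stay in that cold buffer for the whole pan. Add about eight million induced yeast to each well of a six-well plate, filling enough wells to sample the pool's diversity ten times. Give the irrelevant clone its own well at the same density. Rock gently for two hours, and wash three times. Scrape what remains into SD-CAA, spread dilutions for colony counts, and grow the rest for the next round.

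Now divide the number you got back by the number you put in. When that fraction stands clearly above the control's, read it as enrichment for cell binders and pick colonies. Confirm them one at a time on monolayers. Finally, make the best as soluble proteins and try them on live endothelial cells and brain sections, because cultured cells do not always display what a vessel displays in the body.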